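On a quick reading, I would have said that the yeast mutant had a weak wall. It bursts unless osmotically supported, is sensitive to a wall drug, and signals wall stress constantly. But trapped glycerol can explain all three, probably by raising pressure inside a wall that is actually strengthened.

My other reading concerned antibody-based maps of where proteins bind DNA. These can miss occupied sites near gene starts, possibly because other machinery is in the way, and a second map tends to miss them too. In both cases, confirmation fails because it shares the original weakness.

Now for my own job.

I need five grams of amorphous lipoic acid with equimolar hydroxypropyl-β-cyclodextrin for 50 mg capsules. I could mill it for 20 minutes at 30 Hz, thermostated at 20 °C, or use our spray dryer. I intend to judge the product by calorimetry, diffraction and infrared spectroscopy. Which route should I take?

All my criteria respond to the crystals going away, whatever becomes of the molecules, so they could pass a bad product together. They are my three yeast symptoms, and adding another test of crystallinity would be drawing the second map. I could rate the routes equal and then underdose the capsules.

The analogies cannot tell me which route is gentler. That is a fact about lipoic acid, thinly documented: cooled milling can lose about 40%, probably at hot, shearing impacts, whereas spray-drying can preserve it, probably because the droplets cool by evaporation and dry in seconds.

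I'll spray-dry, dissolving 1 g of solids per 50 mL of water at 40 °C, cyclodextrin first, with a 120 °C inlet and an outlet near 54 °C. Before interpreting any spectra, I'll assay intact drug by HPLC beside an unprocessed mixture, and divide 50 mg by the measured loading to get each fill.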